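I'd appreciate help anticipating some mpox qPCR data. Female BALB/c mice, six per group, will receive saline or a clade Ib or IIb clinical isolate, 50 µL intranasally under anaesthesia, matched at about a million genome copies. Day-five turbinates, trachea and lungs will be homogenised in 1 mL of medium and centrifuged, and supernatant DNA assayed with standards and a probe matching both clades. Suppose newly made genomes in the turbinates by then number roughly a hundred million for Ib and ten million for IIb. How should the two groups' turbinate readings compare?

I'll start with what the assay counts: any viral DNA in the supernatant, whether newly made or delivered in the dose. The turbinates lie directly in the inoculum's path, so I wonder whether leftover input could blur the comparison. To do that, it would have to rival the new genomes in number. Each mouse received only about a million copies, though. Even if every one stayed in the nose for five days, the totals would be 101 million for Ib and 11 million for IIb, shifting the ratio from 10 to about 9.2. In reality, much of a 50 µL dose under anaesthesia reaches the lungs or is swallowed, and more is cleared afterwards. Carryover could matter for a weak tracheal signal, but it is too small to matter in these turbinates.

Next I think about the spin. Much poxvirus DNA is cell-associated, and turbinates are bony and awkward to homogenise, so some genomes will go into the discarded pellet. That lowers the absolute readings, but erasing the difference would require roughly tenfold poorer recovery of Ib than IIb. With such similar viruses in the same tissue, processed identically, I see no reason to expect that. The shared probe and standards should likewise put both on the same scale.

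I therefore expect the Ib turbinates to read about tenfold higher than the IIb turbinates, which is one log10, or roughly 3.3 cycles earlier at good amplification efficiency. With complete recovery, that would be about 100 million versus 10 million copies per mL of homogenate, and processing losses should lower both proportionally. Saline controls should be negative. I would report this as a real difference in day-five viral DNA burden between these two isolates, bearing in mind that genome copies do not measure infectious virus.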